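Read two matching heat-stability curves in a hurry, and you'll call a mutation harmless. Yet a mutant protein that equals the normal one in dilute buffer can be clearly less stable in a thick polymer solution resembling the cell's interior, probably because crowding encourages it to misfold and clump.

Now take a fungus engineered to secrete more enzyme. Screen it just after germination, and a strain with better protein processing can look exactly like its parent. After about three days of induction, it can stand out, probably because processing only becomes a bottleneck when output is heavy.

Both easy tests omit the circumstance that lets a difference show. Keep that in mind as we turn to behaviour.

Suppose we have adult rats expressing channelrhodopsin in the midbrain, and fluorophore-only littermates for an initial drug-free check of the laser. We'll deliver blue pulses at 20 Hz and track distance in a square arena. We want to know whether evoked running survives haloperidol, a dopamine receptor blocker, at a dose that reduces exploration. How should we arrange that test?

Notice that the laser gets checked in one state of the animal and used in another. An influence that is negligible alone may count once a second pressure arrives. The undrugged rat is our dilute buffer or young fungus, haloperidol is the crowding or heavy workload, and what might emerge is a response to light itself.

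The analogy can't give us its direction. But under a related drug, raclopride, mice with no opsin can move more during illumination, possibly because flashes rouse them. That evidence is narrow, so in rats it's a suspicion. If it holds, we could call a blocked response drug-resistant.

So give both groups haloperidol and vehicle, counterbalanced with a washout, using identical off, on, off sessions. Subtract baseline distance per minute from the light-on value. Look first at whether the drug changes that difference in controls. Then claim survival only if drugged opsin rats gain reliably more than drugged controls.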